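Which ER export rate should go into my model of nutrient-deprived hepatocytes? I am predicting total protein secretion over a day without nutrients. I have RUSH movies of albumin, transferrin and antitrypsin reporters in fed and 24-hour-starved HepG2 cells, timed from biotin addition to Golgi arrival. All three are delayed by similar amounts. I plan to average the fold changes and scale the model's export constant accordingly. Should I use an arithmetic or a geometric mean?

Neither mean gives you that constant yet. Every one of those timings includes getting biotin into the cell and cargo off its hook. Any starvation effect on those steps survives averaging, and your model would impose it on every secreted protein.

Collect two other measurements first. Release a self-aggregating mutant FKBP reporter with 50 µM synthetic ligand (SLF), keeping each condition's medium. Scale its Golgi signal from baseline to peak and fit 1 − exp(−kt), as for RUSH. Then film natively SNAP-tagged ERGIC-53, which needs no release, and measure the early brightening slopes of emerging peripheral spots. Because it recycles, use it only as a relative check.

Calculate separate starved-to-fed ratios and confidence intervals at 2 and 24 hours. Lower the global constant only at times when all three approaches show slowing.

Timing could change your prediction considerably, because the FKBP and endogenous readouts can slow early and then recover while RUSH stays delayed. That pattern is unexplained and may not hold in HepG2 cells, so let your own time course decide.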